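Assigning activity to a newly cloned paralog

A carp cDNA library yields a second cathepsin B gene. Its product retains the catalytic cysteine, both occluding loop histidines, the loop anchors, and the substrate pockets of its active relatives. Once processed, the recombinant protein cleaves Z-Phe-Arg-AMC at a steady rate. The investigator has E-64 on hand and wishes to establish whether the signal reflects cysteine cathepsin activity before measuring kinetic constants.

Standard inhibitor testing is appropriate. It can mislead when a naturally dead paralog has had its cysteine repaired, because remaining substitutions may weaken inhibitor binding. This carp enzyme has its native cysteine and a conserved cleft, giving no reason to relax the criterion.

Incubate matched aliquots in reducing assay buffer with 10 µM E-64 or solvent for fifteen minutes, then add substrate. Subtract the blank from each initial slope and express the treated rate as a fraction of the control. Near-complete inhibition supports the assignment. Substantial remaining activity calls for checking the inhibitor stock and looking for contamination.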